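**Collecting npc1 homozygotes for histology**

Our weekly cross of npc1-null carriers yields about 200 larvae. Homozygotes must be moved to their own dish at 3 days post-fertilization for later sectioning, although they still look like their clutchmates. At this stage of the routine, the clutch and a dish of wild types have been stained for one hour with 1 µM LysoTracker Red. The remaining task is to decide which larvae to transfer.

1. Rinse three times, but do not choose yet. Newly stained siblings look almost as bright as mutants.
2. **Hold both dishes in dye-free egg water for two hours**, dark at 28.5°C. Siblings lose their signal during this period, whereas mutants retain it.
3. Check that the wild types are dim. Otherwise, washout is incomplete, so refresh the water and extend the wait.
4. Transfer larvae with persistently bright olfactory placodes, normally about a quarter.
5. Genotype bright and dim samples initially, because this timing has had little validation.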